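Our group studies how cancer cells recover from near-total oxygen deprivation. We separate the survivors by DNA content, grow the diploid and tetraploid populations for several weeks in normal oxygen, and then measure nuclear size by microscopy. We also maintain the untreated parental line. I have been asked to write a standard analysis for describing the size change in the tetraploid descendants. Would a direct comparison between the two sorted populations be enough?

That comparison could miss a change shared by both populations. After severe hypoxia, cells that were diploid on sorting day can produce descendants with nuclei as large as those of the tetraploid fraction. Diploids that never experienced hypoxia are expected to remain unchanged, so build your analysis around them.

Sort both ploidy classes from treated and untreated cultures, with a cell cycle reporter to separate tetraploid G1 from diploid G2/M. Passage them in parallel. Measure all four and the parental line immediately, every few passages, and whenever you use them.

Convert areas to log2(area / reference median), taking untreated diploids of the same passage as the reference and checking their stability. For existing experiments, your untreated parental line is the fallback. Use common bins, and give each population's median ratio and proportion beyond the reference's 95th percentile.

Verify initial purity and later ploidy by DNA cytometry. If you need exposed cells that are still diploid, use them early. Drift is not established across cell lines or under milder hypoxia, so let your time course show whether it occurs.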